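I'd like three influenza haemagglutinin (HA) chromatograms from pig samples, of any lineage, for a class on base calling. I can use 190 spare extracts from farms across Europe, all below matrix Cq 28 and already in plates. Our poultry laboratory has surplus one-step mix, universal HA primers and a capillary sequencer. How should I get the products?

Those primers would be working outside the group they were proven on, where unfamiliar variants can escape recognition. An antibody to a modified DNA base shows a similar pattern, inexplicably missing it when the opposite strand is unmodified. Universal HA pairs can indeed fail on most European swine swabs, probably from poor fit, which could distort a lineage survey.

But you are estimating nothing from the failures, and any three clean traces will serve. Even if only one extract in ten worked, you would have far more than you need.

Use the universal pair as usual. Run a plate, gel-purify a handful of the cleanest bands, sequence them and keep the best three.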